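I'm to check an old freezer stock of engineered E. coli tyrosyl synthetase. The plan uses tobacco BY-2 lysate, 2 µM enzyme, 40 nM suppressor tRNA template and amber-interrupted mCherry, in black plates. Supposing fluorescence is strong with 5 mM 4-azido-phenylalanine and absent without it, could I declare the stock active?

This treats my tube as the only source of an activity, in surroundings full of biological material. If the surroundings contribute, the known source gets undeserved credit. Unfed tadpoles pose that problem: they may swallow debris, so growth attributed to yolk may partly come from elsewhere. My stock is the yolk, and the lysate's enzymes are the possible extra meal. I could end up approving a dead stock.

BY-2 lysate does make reporter with this analogue and tRNA when no synthetase is added, probably because host enzymes charge the tRNA. That signal also vanishes without analogue. I'll therefore include wells with storage buffer replacing only the enzyme, subtract a template-free blank, and call the stock active only if the complete reaction is reproducibly brighter than those wells.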